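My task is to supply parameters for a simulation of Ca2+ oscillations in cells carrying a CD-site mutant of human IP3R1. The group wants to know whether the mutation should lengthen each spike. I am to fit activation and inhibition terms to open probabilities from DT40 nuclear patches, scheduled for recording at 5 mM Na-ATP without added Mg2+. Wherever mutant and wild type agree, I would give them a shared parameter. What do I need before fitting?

The shared inhibition parameter is my weak point. In this solution, a CD-site mutant can decline like wild type despite having impaired inhibition. If I tie the parameters together on that evidence, I build normal feedback into the simulation, and no fitting routine will warn me.

I need both genotypes recorded at 100 µM Na-ATP with 1 µM IP3 and no added Mg2+, in addition to the 5 mM runs. Asking for 10 µM IP3 instead is no solution, as it leaves the double mutant's defect concealed. Each curve must include the wild-type ascent, maximum and descent, with points well beyond 10 µM Ca2+. I also need calculated and measured free Ca2+, since ATP takes up some of it.

ATP shifts the peak, so I will fit each level separately. Extra mutant activity on the descent, with matching activation and maximum, earns the mutant its own inhibition term.

Cytosol contains Mg2+, whereas the masking is established without it. Before predicting unchanged spikes, I will also want low and high free ATP compared with Mg2+ present. Today I will request the 100 µM series.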